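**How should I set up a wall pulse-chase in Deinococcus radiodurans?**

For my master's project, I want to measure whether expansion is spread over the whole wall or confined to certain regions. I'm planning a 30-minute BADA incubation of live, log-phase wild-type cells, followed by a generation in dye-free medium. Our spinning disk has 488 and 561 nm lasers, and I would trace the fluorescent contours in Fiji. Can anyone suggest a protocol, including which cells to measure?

The most important change is to add Nile Red. Your pulse will label the outer wall but can leave septa dark. This happens in newly separated pairs, and probably at other stages. The unlabeled wall expands during the next cycle, as does the labeled wall, so green contours alone could persuade you that only the outside grows. You could also trace two sisters as one cell. Nile Red stains membranes and shows you the missing partitions.

1. Incubate the culture in TGY2x with 31 µM BADA for 15 minutes at 30 °C, with agitation.
2. Add Nile Red to 15 µM, continue for another 15 minutes, and rinse in medium.
3. Image an aliquot right away in both colors. Examine each channel by itself, since Nile Red's poorer signal-to-noise makes it easy to overlook in a merge. Red tells you where a septum is and says nothing about wall synthesis.
4. Put the remaining culture back in the incubator for one cycle, around 130 minutes, and then image a fresh aliquot. Avoid following one field with both lasers, which can halt growth.
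5. In both image sets, find newly separated pairs. They are elliptical, with no notch at the junction and no new septa. For the first set, also require a fully green outline and a septum visible only in red.
6. Fit ellipses to the membranes and measure the green and red-only lengths. Exclude any septa constructed during the chase.
7. Compare the two times. Longer green stretches indicate expansion of labeled wall. Longer red-only stretches indicate expansion of septal wall, which may have occurred before or after it became outer wall.

The chase and ellipse measurements are a practical way to do this, although they haven't been shown to outperform other approaches. However you end up tracing the cells, put both dyes in your first run.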